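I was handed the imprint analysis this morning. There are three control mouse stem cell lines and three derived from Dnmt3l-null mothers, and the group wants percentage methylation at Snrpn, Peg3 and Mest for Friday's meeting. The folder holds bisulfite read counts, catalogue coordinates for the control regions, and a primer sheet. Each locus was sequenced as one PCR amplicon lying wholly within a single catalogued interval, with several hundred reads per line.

Could filtering by these coordinates cost me anything? It does when sequenced CpGs carry the imprint pattern into a gap or past an annotated edge, and then the intervals need merging or extending. Here every amplicon sits inside an interval, so the filter discards nothing. I will use the coordinates as supplied. For each CpG well covered in all six lines, I will take 100 × methylated reads / total reads and average by locus and line. Then I will check that controls are near 50% and compare the genotypes.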